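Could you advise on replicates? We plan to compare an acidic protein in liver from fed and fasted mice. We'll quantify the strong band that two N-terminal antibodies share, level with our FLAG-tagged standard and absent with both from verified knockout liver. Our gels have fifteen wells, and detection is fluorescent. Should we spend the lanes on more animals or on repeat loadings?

Replication only helps if the band is right, and yours is backed partly by look-alike tests. Such tests can repeat one error, as different tree-building programs do when all are fed the same faulty bacterial sequence alignment. On blots, overlapping antibodies can probably share an off-target, and a tag-slowed standard can land beside it, distracting you from a fainter, lower target.

That trap needs all your evidence to be open to the same mistake. Your knockout isn't, since it identifies the band by removing the gene, with your antibodies and in your tissue.

So quantify that band as planned, and spend the lanes on animals. Give each mouse one lane, balance fed and fasted samples across gels, stay within the linear range, and normalise to total protein. Either antibody will do.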